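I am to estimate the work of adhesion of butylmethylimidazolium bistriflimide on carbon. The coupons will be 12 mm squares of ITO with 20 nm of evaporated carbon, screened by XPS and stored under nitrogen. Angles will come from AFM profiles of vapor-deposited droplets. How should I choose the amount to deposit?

Whatever I choose, I am adding liquid to a film that merely rests on its support. Wetting can move such deposits. On printed gene-delivery arrays, rinsing can mix neighbouring spots, possibly by sweeping loose material across them. If my carbon shifts, I will profile droplets on ITO and probably underestimate adhesion.

The dose limit has to be found by looking. Ionic liquids displace this coating by about 200 monolayers for bistriflimides, and by 100 for a short-chain triflate, so passing XPS beforehand guarantees nothing. I will deposit 25, 50, 100, 150 and 200 monolayers, then inspect between droplets by SEM for exposed grains and shrunken carbon. I will calculate adhesion only from doses below the first damage, keeping away from coating edges.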